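Dear colleague,

Half an hour with a cyclic AMP analogue can change the verdict on a peptide. In resting sensory neurons, a peptide that frees a sodium channel from its tether appears useless. After that stimulation it reduces conductance, probably because newly delivered channels depend on the tether to stay at the surface.

Something comparable happens in the mould Aspergillus. A mutant lacking the enzyme Och1 matches its parent in minimal medium, but in complex broth it lacks sugar chains that the parent makes, probably because broth switches the gene on. You can't see the loss of something that isn't being called upon.

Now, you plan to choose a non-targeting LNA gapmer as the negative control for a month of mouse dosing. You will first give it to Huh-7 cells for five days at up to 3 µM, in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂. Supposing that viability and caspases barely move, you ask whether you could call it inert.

That would be a broad negative drawn from one undemanding state. Your glucose-fed cells resemble the unstimulated neurons and the mould in minimal medium, with mitochondria as the lightly used equipment. Glycolysis supplies much of their ATP, which probably explains why a gapmer that harms mouse liver can affect them only weakly. You might adopt a control that itself injures your animals.

Your cells need a fuel exchanged, where the other systems needed a cue supplied. Death and caspase activation can be far clearer after two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Test your candidate there beside known toxic and tolerated gapmers, normalising to oligo-free wells. If untreated cells thrive, the references separate and yours tracks the tolerated one, take it forward, while still checking the mice for liver injury.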